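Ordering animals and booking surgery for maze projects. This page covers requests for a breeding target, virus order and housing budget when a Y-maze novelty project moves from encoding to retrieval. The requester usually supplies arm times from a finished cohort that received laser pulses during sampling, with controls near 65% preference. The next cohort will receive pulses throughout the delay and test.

1. Budget provisionally for controls at 50–55%, because delay-plus-test light can erase preference without any opsin, even when sampling light was harmless.
2. Pilot opsin-free mice on the new schedule before ordering, because evidence for this risk is sparse.
3. Use that pilot to order about 16 × SD²/D² mice per group, where D is the expected fractional loss times (control mean − 50). A baseline of 55% instead of 65% multiplies animal needs ninefold.
4. Hold the order and redesign if controls remain near 50%, because extra mice cannot reveal the loss of an absent preference.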